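Multistep regression is meant to estimate how strongly neural activity propagates. I read that with slow imaging of a fixed set of cells, the estimate falls when few are recorded, so sparsely sampled animals seem to have weaker propagation.

Similarly, learning tasks count choices of the poorer option as exploration. Once rewards switch, that option is the old favourite, so people with stubborn habits look adventurous. Both scores respond to something besides their advertised property.

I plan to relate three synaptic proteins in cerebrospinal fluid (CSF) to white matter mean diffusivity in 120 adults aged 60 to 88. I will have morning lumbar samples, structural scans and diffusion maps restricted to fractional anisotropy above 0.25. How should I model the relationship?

My participants will differ in something that could feed both measurements, and so manufacture a relationship. My counterpart to neuron count and habit is ventricle size. Large ventricles may dilute proteins while contaminating voxels with fast-diffusing fluid, pairing low protein with high diffusivity just as synaptic damage would.

Neither the anisotropy cutoff nor adjusting for white matter volume excludes this. I will regress ventricular volume on intracranial volume and keep the standardised residual. For each protein and region, I will fit diffusivity against protein, age and sex, then add that residual, reporting both coefficients with confidence intervals. Unlike neuron count, ventricle size also reflects disease, so I will describe a much smaller coefficient as inseparable from ventricular enlargement, without declaring it false.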